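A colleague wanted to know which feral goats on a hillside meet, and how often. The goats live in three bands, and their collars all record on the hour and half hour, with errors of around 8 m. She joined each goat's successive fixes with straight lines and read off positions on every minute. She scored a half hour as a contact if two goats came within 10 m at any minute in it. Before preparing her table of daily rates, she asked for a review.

Her approach is sound for this purpose. Filling in tracks reveals pairs that rarely meet, but it causes trouble when each animal is smoothed separately and the fitted track leaves the fixes. Shifts of a few metres can then separate companions for whole windows, so that lost contacts outweigh new ones even when any close minute counts.

Her lines pass through every fix, and the fixes are simultaneous and lie on her minute grid. Every observed contact therefore survives, and no pair's rate can fall. She has no erased contacts to search for and can finish as planned.

1. Keep the shared one-minute grid, using periods when both collars in a pair were recording.
2. Calculate each pair's separation at each minute. Score one within 10 m and zero otherwise.
3. Assign the minutes to half-hour windows, each containing one scheduled fix, and count a window once if any minute scores one. Summing minutes would inflate the total simply by adding time steps.
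4. Divide contact windows by days of shared recording to obtain each pair's daily rate.
5. Tabulate rates within and between bands. Mark the pairs that meet only between fixes, and map where those meetings fall.
6. Repeat at 5 and 15 m to show how much the network depends on the chosen distance.

The usual limit applies to the added meetings. Goats do not walk straight for half an hour, so the lines can miss real encounters and create false ones. If she has any finely sampled tracks, she can thin them to half-hour fixes and see how often each happens. She should describe meetings between fixes as estimates and go ahead with her table.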